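Dear Student,

A quick reading of pooled choices would tell you that trained mice repeat their mistakes. In fact, attentive mice can tend to switch sides after an error. During spells of disengagement they keep picking one side, and those spells supply so many errors that the overall estimate reverses. Whenever one figure covers two ways of behaving, one can erase the other's signature. Now consider your proposal.

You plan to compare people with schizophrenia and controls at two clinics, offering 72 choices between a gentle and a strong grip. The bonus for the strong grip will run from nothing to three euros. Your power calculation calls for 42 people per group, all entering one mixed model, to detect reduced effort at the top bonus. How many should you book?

Your calculation assumes a single kind of chooser. The counterpart of the mouse stuck on one side is the participant who takes the strong grip on every trial. Such people can be roughly three times as frequent among patients. They make patients seem more industrious at zero bonus and can mask the deficit you want to detect. Recruiting more people won't remove that distortion, and random effects may not either.

Mice drift in and out of their state, so their trials need classifying. You can simply classify whole people. Allow for a quarter of patients and a tenth of controls being flagged, which means booking about 56 and 47. Reports from other labs are mixed, so verify those rates from your own individual choice plots. Preregister a count of always-hard responders by group and the same model with and without them, stating which is primary and reporting both.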